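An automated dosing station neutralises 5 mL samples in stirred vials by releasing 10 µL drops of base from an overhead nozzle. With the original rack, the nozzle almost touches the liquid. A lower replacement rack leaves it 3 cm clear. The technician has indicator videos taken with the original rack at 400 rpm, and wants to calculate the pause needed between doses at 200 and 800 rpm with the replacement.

Mixing times in small, drop-fed vessels depend jointly on the distance fallen and the stirring speed.

**1. Can she simply halve the old time for 800 rpm?**

No. Doubling speed can shorten mixing about three- to fivefold, and with adequate stirring a fall of a few centimetres can shorten it five- to eightfold. The rack may matter more than the dial. Falling drops probably penetrate into the circulation, although that explanation is unconfirmed.

**2. Will the longer fall compensate for stirring at 200 rpm?**

She cannot count on it, because the benefit can vanish when circulation is weak. The ratios also come from one geometry and need checking in her vials.

**3. What should she measure?**

She should cross three heights, measured from the liquid surface and including both rack positions, with all three speeds. For each combination, she films at least four backlit indicator neutralisations at 240 frames per second. She calculates the standard deviation of normalised green intensity in a fixed region and times its 95% approach to the final value. The pause should cover that time plus replicate scatter.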